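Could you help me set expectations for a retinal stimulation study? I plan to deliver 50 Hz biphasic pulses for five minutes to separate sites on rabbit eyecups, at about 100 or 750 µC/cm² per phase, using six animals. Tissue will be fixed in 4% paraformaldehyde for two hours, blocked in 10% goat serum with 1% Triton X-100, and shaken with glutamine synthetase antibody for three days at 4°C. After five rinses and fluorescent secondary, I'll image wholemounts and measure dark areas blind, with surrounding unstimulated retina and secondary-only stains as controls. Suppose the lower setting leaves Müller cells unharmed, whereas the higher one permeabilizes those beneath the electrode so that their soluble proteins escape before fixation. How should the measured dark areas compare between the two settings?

Immunostaining normally relies on intact membranes holding soluble antigens in place until fixation crosslinks them. Glutamine synthetase is cytosolic, so unharmed Müller cells meet that condition, while the permeabilized cells lose the enzyme beforehand. Triton applied after two hours of fixation should not remove it appreciably from healthy sites.

Wholemount processing also assumes tissue strong enough to survive days of detergent and shaking. Injured retina could shed fragments, but permeabilization leaves cytoskeleton and extracellular matrix available for crosslinking, and surrounding retina supports the patch. Shedding would have to affect the unharmed sites substantially to erase the contrast. At the higher setting, it would mostly remove tissue already depleted of enzyme. A nuclear counterstain or transmitted-light image would identify any actual holes.

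Poor antibody penetration could also produce darkness, but Müller endfeet lie at the surface, and three days of incubation after 1% Triton should give ample access.

The measured dark area should therefore be near zero at 100 µC/cm² and clearly larger at 750 µC/cm², where a patch of reduced staining should roughly match the permeabilized region beneath the electrode, surrounded by normally bright retina.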